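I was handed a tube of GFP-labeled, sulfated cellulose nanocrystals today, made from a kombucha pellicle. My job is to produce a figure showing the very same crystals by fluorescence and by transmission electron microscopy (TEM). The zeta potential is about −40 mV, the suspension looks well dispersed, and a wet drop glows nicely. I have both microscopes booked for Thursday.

I need the crystals to stay put between pictures. Their charge separates them in water, but it won't stop them wandering and clumping as the grid dries. I can't dry them first without losing much of the GFP signal. So I'll mix the diluted suspension 1:1 by mass with 2% gelatin, give it 15 minutes at 45 °C, cool it, apply it and blot. That 1% gelatin should keep them bright, separate and anchored without hiding them in TEM. I'll take fluorescence first, avoid rewetting, and check that neighboring spots still line up.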